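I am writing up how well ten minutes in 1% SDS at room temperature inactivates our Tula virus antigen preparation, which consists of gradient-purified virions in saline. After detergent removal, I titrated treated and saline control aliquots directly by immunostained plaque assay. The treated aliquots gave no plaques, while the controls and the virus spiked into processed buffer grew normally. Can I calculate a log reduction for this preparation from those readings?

An inactivation result applies to the kind of material tested. Trouble arises when free-virus results are extended to infected cells, which can remain infectious in unheated 1% SDS. Your preparation is purified virions, and that is exactly what you tested, so go ahead with the usual calculation.

Report a reduction of at least log10(control titre / detection limit), using the processed control and allowing for dilution in the limit. State the preparation and treatment conditions alongside it. This claim needs no additional experiment on infected monolayers.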